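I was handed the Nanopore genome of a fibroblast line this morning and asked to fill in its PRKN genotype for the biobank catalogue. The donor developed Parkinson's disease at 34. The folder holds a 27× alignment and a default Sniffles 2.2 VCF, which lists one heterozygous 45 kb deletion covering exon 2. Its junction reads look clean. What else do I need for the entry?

Those clean junctions tell me nothing about the other allele, where the Sniffles coverage filter could have dropped a bigger deletion. I'll enter "undetermined" until I have plotted depth across PRKN and a few megabases either side, doubling the ratio to diploid baseline to get copy number. I'll also rerun with `--long-del-coverage 1.5`, which can bring such a deletion back, and check anything new against depth and junctions. Even an unchanged VCF won't excuse skipping the plot, because large gains can show in depth yet remain uncalled after tuning and realignment.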